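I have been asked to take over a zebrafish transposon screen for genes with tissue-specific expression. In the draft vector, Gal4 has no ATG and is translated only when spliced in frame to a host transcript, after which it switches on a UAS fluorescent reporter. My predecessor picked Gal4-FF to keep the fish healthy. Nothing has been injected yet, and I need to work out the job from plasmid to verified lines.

My first question is how much activator these cells will actually make. Gal4-VP16 is toxic when overexpressed, but here I get only endogenous amounts, tethered to another protein, and overt harm has not been apparent in such lines. My bigger risk is seeing nothing. Gal4-FF probably falls below detection under these conditions, and a small screen can come up empty. I should budget for at least a threefold loss with it, and I cannot count on extra founders to rescue that. I will switch to Gal4-VP16.

That choice rests on experience with a single backbone, so I want to see it hold in ours.

1. I will inject both versions side by side at about 25 pg, each with and without 25 pg of transposase mRNA.
2. At three days I will photograph them without changing settings. I want darkness without transposase. With it, nearly every embryo should have fluorescent cells, and 20–30% should be bright or broadly labeled. A dim vector goes back for redesign.
3. I will raise only the brightest 20–30%, allowing about seven screened founders per line and revising that after my first crosses.
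4. I will cross founders straight to a UAS tester of a different color. Real gene traps light both reporters. Enhancer traps light only the built-in one and could be 40% or more of my candidates.
5. I will locate insertions by inverse PCR or 5′ RACE and confirm an in-frame fusion linked to the fluorescence.
6. I will measure wild-type transcript in homozygotes, since anything from almost none to about 30% may remain.
7. If a line fades, I will repeat the tester cross, because its reporter may be silenced while Gal4 still works.

I should also warn the group that we will probably miss proteins with signal peptides. A 2A peptide might recover them, but that is untested and could cost us the apparent bias toward insertions near gene starts.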